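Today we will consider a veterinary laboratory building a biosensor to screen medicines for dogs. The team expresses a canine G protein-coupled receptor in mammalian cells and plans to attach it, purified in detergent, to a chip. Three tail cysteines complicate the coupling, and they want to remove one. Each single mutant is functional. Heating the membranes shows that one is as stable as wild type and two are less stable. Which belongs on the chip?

You cannot tell yet, and purifying only the apparent winner could hide the best answer. A receptor can lose its palmitate with no visible penalty in a membrane and then fall apart in detergent. Perhaps the palmitate anchors the tail in the micelle, though that is unproven. Equally, a mutant that suffers in membranes may be nearly normal once purified.

So first, purify all three mutants and wild type into the detergent that will flow over the chip. Keep ligand and cholesteryl hemisuccinate equal. Small preparations will do, since a G protein activation reaction takes about 20 ng.

Second, warm them to around 40–42 °C, adjusting until wild type loses activity measurably. Chill aliquots at intervals, assay them, subtract background, and divide by the activity at time zero. Cross-check with a ramp of 1 °C per minute. This is the ranking you act on, whatever the membranes said.

Third, find the palmitate, which you cannot deduce from position or melting temperature. Digest wild type and mutants with trypsin or chymotrypsin, leaving out reduction and alkylation to protect the thioester. Use tandem mass spectrometry to look for cysteine carrying an extra 238.23 Da. The modification is labile and often incomplete, so seeing nothing does not establish absence.

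Fourth, keep that cysteine and remove another. If you cannot compare purified variants, a mapped site outranks a better membrane melting temperature.

Fifth, leave the N-terminal glycans in place. To learn what they contribute, compare PNGase F treatment with mock treatment, in both wild type and the acylation mutant.

Finally, test your choice for the full length of a screening run at the instrument's temperature. Bacterially expressed receptor, if available, shows what lacking both modifications may cost.

This advice rests on a single receptor and detergent system. We do not know how common reversals are, which is why you measure your own.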